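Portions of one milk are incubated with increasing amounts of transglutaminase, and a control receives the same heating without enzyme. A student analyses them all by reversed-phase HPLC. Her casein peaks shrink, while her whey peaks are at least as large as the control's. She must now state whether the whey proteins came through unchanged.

Question 1. What is the customary reading, and why does it fail?

Answer. Undiminished peaks are taken to mean survival, yet cross-linked products probably elute alongside whey proteins and can replace their lost signal.

Question 2. Would another reversed-phase method settle it?

Answer. No. The interfering species are unidentified and might overlap again. She needs a different basis of separation.

Question 3. What should she do?

Answer. She should compare all portions by non-reducing SDS-PAGE, locating whey monomers with standards. Dose-dependent fading indicates modification regardless of peak size. Meanwhile, she should call preservation unconfirmed.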